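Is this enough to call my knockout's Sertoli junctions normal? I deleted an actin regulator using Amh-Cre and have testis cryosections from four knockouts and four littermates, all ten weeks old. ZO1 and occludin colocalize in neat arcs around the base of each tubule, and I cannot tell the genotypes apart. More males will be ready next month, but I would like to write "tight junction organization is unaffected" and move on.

Stain whole-mount seminiferous tubules from next month's males for ZO1 before writing that sentence. Acquire confocal stacks through the junctional layer and make maximum-intensity projections, leaving out the opposite wall because its signal could fill gaps. Littermate tubules handled in parallel must show connected Sertoli outlines. Then check whether the knockout outlines join up or break into pieces.

Your cryosections catch this network only on edge, where even severe fragmentation can produce the same colocalized arcs. They support "both proteins remain near the basement membrane," but leave organization undecided.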